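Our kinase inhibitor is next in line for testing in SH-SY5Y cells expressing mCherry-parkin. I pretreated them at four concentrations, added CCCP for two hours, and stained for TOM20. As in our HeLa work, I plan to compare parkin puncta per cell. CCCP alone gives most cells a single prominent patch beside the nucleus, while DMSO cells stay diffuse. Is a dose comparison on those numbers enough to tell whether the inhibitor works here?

No, because a partly inhibited cell will probably keep its patch. The patch gets smaller and fainter while the count stays at one. Your CCCP control only shows that counting detects the switch from off to on.

Make two other measurements primary before you compare doses. First check that the HeLa size filter retains whole patches. Then, for each cell, calculate the summed punctum area and the mean mCherry intensity in puncta divided by the mean in the remaining cytoplasm. Give diffuse cells zero area, leave their ratio undefined, and report their percentage.

Show these alongside counts across independent plates, including inhibitor-only wells. A fall in area and ratio supports reduced recruitment at two hours, even with level counts. Check for cell loss, and look at TOM20 in case the drug changes mitochondrial clustering. Add a later time point to look for delay.

How much counting understates inhibition is not well established. A submaximal CCCP dose will show which measures register a partial response in your hands.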